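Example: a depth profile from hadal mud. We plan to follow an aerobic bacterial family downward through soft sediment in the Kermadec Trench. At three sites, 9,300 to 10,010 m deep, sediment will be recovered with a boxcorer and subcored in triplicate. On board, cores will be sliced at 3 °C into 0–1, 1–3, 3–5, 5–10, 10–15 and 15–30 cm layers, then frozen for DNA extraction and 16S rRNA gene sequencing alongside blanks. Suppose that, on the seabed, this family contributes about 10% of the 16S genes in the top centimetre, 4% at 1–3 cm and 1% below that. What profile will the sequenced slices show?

The boxcorer is the weak point for a profile that changes within the top centimetre. A heavy box descending onto soft mud pushes a bow wave ahead of it, which tends to blow aside the loose surface layer. During the hours of recovery from nearly 10 km, and again on deck, movement of the overlying water can resuspend and mix what remains. The surface that we label zero may therefore have lain some way below the real seabed.

This would matter little for a family spread evenly over ten centimetres, but ours has its peak in exactly the material most easily lost. As a rough illustration, suppose that one centimetre disappears. Our 0–1 cm slice would really come from 1–2 cm and read about 4%. Our 1–3 cm slice would come from 2–4 cm and read about 2.5%, assuming similar gene totals in each layer. Deeper slices would read 1%. Losing only half a centimetre would still reduce the top value to around 7%, while losing three would leave a flat profile. Mixing without loss would also blunt the peak.

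Triplicate subcores cannot expose this, because those from one box share much the same disturbance, and all three sites are sampled with the same gear. Blanks detect contamination, and cold slicing limits change after recovery, but neither restores missing mud.

We should thus expect a decline to about 1%, but probably with a surface value below 10% and with the background reached at too shallow a depth. The size of the distortion will vary between deployments. To recover the true 10%, 4% and 1% pattern, we should use a hydraulically damped multicorer or lander-operated cores, accepting only those with clear overlying water and an intact surface. If boxcores are all we can get, we should treat their top values as likely underestimates and their depths as measured from the recovered surface.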